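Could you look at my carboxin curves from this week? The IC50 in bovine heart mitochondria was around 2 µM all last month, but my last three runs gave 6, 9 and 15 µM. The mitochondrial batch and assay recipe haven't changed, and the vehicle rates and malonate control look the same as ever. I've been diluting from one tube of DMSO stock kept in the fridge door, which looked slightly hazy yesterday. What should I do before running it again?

Retire that tube and make fresh stock from powder. Going by the numbers you give, the likeliest explanation is that carboxin has come out of solution, so you are adding less each run. DMSO absorbs water, especially when opened cold, and repeated cooling encourages precipitation. That fits the haze, while the steady vehicle rates and malonate response suggest the mitochondria are fine. Pure DMSO freezes at about 18 °C, so if the tube stays liquid in the fridge, it is probably quite wet.

Degradation is the other candidate, because carboxin oxidises to a much less active sulfoxide, helped by light. The same fix covers both. Dissolve it in newly opened anhydrous DMSO at 10 mM (2.35 mg/mL), check that it is completely clear, and store tightly capped, single-use aliquots in the dark at -20 °C or below. Bring each to room temperature before opening, then vortex. Make serial dilutions in DMSO and keep the final solvent constant, ideally at 0.5% or less.

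On the next run, compare fresh and old stocks side by side from about 0.03 to 30 µM, with your usual controls. If the fresh one returns to around 2 µM and the old stays weak, you have your answer. To learn why, spin some old stock and test the supernatant against another portion that you have warmed and sonicated. A pellet and restored potency after warming indicate precipitation, while continued weakness suggests degradation.

If fresh stock is also weak, try another lot of powder or check yours by HPLC. Also test an untouched mitochondrial aliquot, remake any quinone reagent, and include another quinone-site inhibitor such as TTFA. Malonate acts at the succinate site, so it can miss changes affecting carboxin binding.

Once the stock is confirmed as the cause, exclude and repeat those three runs, recording the reason, and check anything else recently dosed from that tube.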